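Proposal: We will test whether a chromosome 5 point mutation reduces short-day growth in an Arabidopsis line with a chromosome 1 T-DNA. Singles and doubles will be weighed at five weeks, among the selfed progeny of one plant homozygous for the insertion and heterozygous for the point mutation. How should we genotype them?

Review: Comparing genotypes that share an insertion assumes comparable DNA around it. Separately founded lines can violate that assumption, probably by fixing different rearrangements from a mixed stock, so that a neighbouring duplication passes for an effect of the second mutation.

For that to happen, flanking structure must track the comparison groups. These groups are siblings from one parent, sorted by a different chromosome. Even if the parent's two insertion copies differed, they would assort independently of the point mutation and favour neither group.

Ordinary genotyping will do. Confirm the insertion by PCR, type each seedling's point mutation by amplicon sequencing, and compare the two homozygous classes.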